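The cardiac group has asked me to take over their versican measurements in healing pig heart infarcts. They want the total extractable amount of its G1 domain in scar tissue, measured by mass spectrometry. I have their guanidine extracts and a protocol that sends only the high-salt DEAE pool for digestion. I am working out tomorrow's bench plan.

G1 signal in remodelling tissue comes from both glycosaminoglycan-bearing versican and chainless cleavage products. The high-salt pool misses the latter, so despite modest enrichment it could give me less G1 than I started with. I'll measure G1 in unfractionated extract.

I don't know the balance in pig scar, so I'll compare pool and extract at equal peptide loads. Their ratio should approximate G1 recovery divided by protein recovery. I'll calculate G3 separately, because a rise there could disguise falling G1 in a single versican total.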